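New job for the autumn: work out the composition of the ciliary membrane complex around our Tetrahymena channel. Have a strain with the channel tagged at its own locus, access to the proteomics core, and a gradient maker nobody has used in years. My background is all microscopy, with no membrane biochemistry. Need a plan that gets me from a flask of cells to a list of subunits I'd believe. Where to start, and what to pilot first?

I'll isolate cilia, affinity-purify the channel and compare it with untagged cells by mass spectrometry, piloting solubilisation first.

I'll start with a litre of log-phase cells, deciliate with dibucaine, and check by microscope that the bodies stay intact, since lysis releases proteases. Keeping everything cold with inhibitors, I'll try 1% digitonin, DDM and Triton on cilia at about 2 mg/ml, spin at 100,000 g for 30 minutes, and blot supernatant and pellet. The gentlest that gives a discrete blue native band, absent from untagged cilia, wins. If the channel stays on the axoneme, I'll add salt.

After consulting the core about detergents, I'll submit four tagged and four untagged preps. I'll believe enriched proteins that co-migrate with the channel on native gels, supported by ciliary localisation and co-sedimentation on 10 to 30% sucrose (testing the gradient maker with dye first). Reverse pulldowns add support, but real subunits can fail them. Detergent can also strip a subunit from an otherwise intact complex. Both problems vary between complexes and labs, so I'll check a detergent dilution series before dropping any candidate.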